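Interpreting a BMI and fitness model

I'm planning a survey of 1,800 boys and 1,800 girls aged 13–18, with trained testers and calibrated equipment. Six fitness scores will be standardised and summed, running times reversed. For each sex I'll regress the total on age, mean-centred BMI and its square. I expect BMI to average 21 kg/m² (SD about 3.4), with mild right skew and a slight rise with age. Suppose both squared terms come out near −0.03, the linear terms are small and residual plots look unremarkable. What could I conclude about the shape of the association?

Let's start with what the squared term responds to: whether fitness at the ends of the BMI range falls below a straight line. With a coefficient of −0.03 and little linear slope, we lose about 0.35 points at one SD from the mean and 1.4 at two. If the total has a residual SD of roughly 3.5, the coefficient's standard error is around 0.005, so a truly straight relationship would hardly ever give this result.

Could overlap among the predictors make that curvature unstable? We would need correlations around 0.9 for serious trouble. After centring, BMI correlates with its square only through skew, roughly 0.3 to 0.4 here, and its slight rise with age adds little. That inflates standard errors by perhaps 10%, which we can easily afford with 1,800 per sex.

Now suppose there were no peak, and fitness stayed flat among thinner adolescents before falling among heavier ones. We would still get a negative squared term. However, a bend near the mean strong enough to give −0.03 would also give a clearly negative linear term, roughly −0.2, placing the fitted peak several BMI units lower. Small linear terms and unremarkable residuals argue against that shape, although the sparse extremes will be less certain.

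We can therefore conclude that, at a given age, total fitness has a modest inverted U-shaped association with BMI in both sexes, peaking near 21 kg/m². The fitted peak is the mean BMI plus the linear coefficient divided by 0.06, and predicted scores are about 0.75 points lower five BMI units to either side. This describes the summed score over the observed range. Individual tests may follow different curves, and the survey cannot show that changing someone's BMI would change their fitness.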